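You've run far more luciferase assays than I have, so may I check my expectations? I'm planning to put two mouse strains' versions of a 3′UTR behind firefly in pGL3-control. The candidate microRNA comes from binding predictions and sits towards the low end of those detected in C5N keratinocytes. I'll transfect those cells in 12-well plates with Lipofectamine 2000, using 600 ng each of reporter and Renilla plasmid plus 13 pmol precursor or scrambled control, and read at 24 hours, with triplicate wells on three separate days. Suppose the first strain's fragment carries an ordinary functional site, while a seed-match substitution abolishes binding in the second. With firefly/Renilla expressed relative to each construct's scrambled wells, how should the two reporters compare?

If this experiment misled you despite tidy controls, the likeliest form would be two reporters both reading near 1, suggesting that neither is targeted. Working backwards, that could happen if the cells' own microRNA already repressed the functional site fully. The scrambled wells would be repressed too, and normalising to them would hide it.

For that to happen, though, the endogenous microRNA would need to occupy the site on most reporter transcripts. Yours is near the low end of those detected, and such microRNAs generally exert little repression, particularly on an abundant SV40-driven message. Meanwhile, 13 pmol in roughly 1 mL is about 13 nM, an ordinary effective dose that should raise the active pool far above its starting level. Slight background repression might trim your effect, but it is unlikely to erase it. An inhibitor experiment would only be worth adding after an unexpectedly flat result.

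The other step a scrambled control cannot vouch for is whether the precursor acts in the right cells soon enough. Here, cotransfection delivers it largely to the cells that receive the reporter, and loading into Argonaute takes hours, over the same period in which reporter expression is building. There is no pre-existing pool of luciferase to clear, so 24 hours is reasonable.

You should therefore expect the first strain's reporter to fall below its scrambled value, to roughly 0.5–0.8 for an ordinary single site, while the second stays near 1. The exact depth depends on the site's context. Normalising each construct to its own scrambled wells removes baseline differences between the fragments or plasmid preparations, so compare those two normalised values directly across your three days. Greater repression of the first reporter would support allele-specific targeting, and I would run it as planned.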